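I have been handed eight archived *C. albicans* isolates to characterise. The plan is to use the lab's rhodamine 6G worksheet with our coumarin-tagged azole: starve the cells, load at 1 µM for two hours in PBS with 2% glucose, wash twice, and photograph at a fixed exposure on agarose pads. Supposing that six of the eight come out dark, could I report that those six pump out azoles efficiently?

I would be reading meaning into an absent signal, using a recipe validated with another compound. An empty cell can mean that something was expelled, or that it never collected there. Changing the compound reopens the second possibility, since the physiological state that favours one may not favour another.

My starved cells would have fuel for their pumps, but no nutrients for sustained growth. Visible azole accumulation probably depends on growth, although that explanation is only an inference. Even a susceptible isolate would look dark, and I would be crediting it with efflux that it doesn't have.

So I could conclude nothing about those six. Unlike rhodamine, the tagged azole doesn't label this species in PBS, and glucose doesn't rescue it. I will dilute overnight cultures 1:50 into YPAD, give them two hours of shaking at 30 °C, and add 1 µM probe to the growing cultures for another two. I won't leave dim samples longer to develop, since the probe is itself an antifungal and prolonged exposure can boost its entry, probably through leaky membranes. Darkness will count only if a susceptible control lights up in the same run. Even then, I will confirm efflux separately by loading starved cells with rhodamine and following its loss after adding glucose.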